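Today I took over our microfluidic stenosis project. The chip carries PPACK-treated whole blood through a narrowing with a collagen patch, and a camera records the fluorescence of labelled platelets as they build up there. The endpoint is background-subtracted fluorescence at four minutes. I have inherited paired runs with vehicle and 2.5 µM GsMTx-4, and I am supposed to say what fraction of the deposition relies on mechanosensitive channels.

The narrowing makes it tempting to read every effect of the peptide as mechanical, but this is still whole blood on collagen. Platelets release ATP, ectonucleotidases keep their P2X1 channels usable, and P2X1 adds to the deposit. Our GsMTx-4 concentration takes about 40% off P2X1 calcium responses, so the inherited pairs could exaggerate the fraction I want. What I need most is a pair of runs with P2X1 shut down in both.

I will use 1 µM NF449 for that. Before spending chips, I must see it abolish the response to 10 µM α,β-methylene ATP in Fura-2-loaded washed platelets, with calcium outside and 0.32 U/mL apyrase protecting the receptor from desensitisation. I will try our GsMTx-4 dose alongside it.

Each donor then needs four lanes with identical solvent: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both together (NG). The peptide can go in 30 seconds before flow starts.

My main number, worked out donor by donor, will be 100 × (1 − NG/N), the percentage of deposition removed once P2X1 is blocked. Beside it I will put 100 × (N − NG)/C, labelled as a share of untreated deposition. Neither number's distance from the old estimate measures off-target action cleanly, since the pathways may overlap and NF449 shrinks the deposit available to inhibit.

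I expect NF449 alone to remove something like a third, but the evidence for that is thin, so my own N and C lanes must settle it for this chip. If they match, I will investigate desensitisation or a bad antagonist stock. I will also test shear dependence by checking that GsMTx-4 leaves stirred, collagen-induced aggregation intact.

If NG comes out below N, I can claim a P2X1-independent, GsMTx-4-sensitive component. Naming Piezo1 must wait for genetic evidence.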